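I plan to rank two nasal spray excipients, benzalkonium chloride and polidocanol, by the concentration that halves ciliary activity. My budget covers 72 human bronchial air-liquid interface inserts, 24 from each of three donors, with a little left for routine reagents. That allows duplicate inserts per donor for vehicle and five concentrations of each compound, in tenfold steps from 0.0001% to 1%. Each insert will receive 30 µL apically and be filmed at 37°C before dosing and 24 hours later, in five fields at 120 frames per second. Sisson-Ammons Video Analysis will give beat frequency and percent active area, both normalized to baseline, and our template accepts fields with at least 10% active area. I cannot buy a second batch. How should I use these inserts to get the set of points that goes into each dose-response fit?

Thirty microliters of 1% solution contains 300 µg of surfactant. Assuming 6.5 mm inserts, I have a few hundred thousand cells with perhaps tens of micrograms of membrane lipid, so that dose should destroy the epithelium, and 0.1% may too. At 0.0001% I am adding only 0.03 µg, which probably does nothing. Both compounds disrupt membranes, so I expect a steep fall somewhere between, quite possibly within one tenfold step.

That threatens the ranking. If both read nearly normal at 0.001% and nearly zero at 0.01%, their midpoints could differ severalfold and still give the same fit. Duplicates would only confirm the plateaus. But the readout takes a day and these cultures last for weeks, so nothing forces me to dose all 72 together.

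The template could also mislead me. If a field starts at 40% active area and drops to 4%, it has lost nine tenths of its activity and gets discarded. But could a dead field also pass? The software derives both area and frequency from flickering pixels, so drifting debris or detached ciliated cells might register as beating. At doses I expect to be lethal, that could flatten or reverse the curve, and neither readout could vouch for the other.

I will therefore measure survival on every filmed insert, collecting basolateral medium for LDH release at 24 hours, filming, then washing and running resazurin. Inserts below a provisional 50% of their donor's vehicle viability, with raised LDH to corroborate it, will be reported as cytotoxic and left out of both fits. Survivors keep their area values, however low, and supply frequency only where I can see attached cilia beating.

To handle the spacing, twelve inserts per donor will cover two vehicles and the original doses singly, and the other twelve will repeat that layout with closer doses below the lethal range. If a compound kills before it halves activity, I will report its highest dose without effect and lowest dose with one.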